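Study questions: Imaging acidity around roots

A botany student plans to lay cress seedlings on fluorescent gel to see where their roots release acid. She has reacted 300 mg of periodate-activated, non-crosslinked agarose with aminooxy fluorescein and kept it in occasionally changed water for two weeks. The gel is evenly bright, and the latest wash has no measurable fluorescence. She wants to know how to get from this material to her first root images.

The essential step is to dissolve the labeled agarose in DMSO, precipitate it with acetone and soak it in acetone overnight.

**1. Why is this necessary when her wash looks clean?**

Agarose can release unreacted dye too slowly for a wash to reveal it. Tens of percent of her signal could still be free to wander and distort the root map, particularly because attachment occurs only at scarce chain ends. DMSO breaks up the gel's hydrogen bonds, probably letting retained dye go, and acetone brings the polymer back out of solution.

**2. How should she process her 300 mg?**

She should exclude light and use solvent-resistant filters. After draining the gel, she rinses it with 200 mL water, 300 mL acetone and 10 mL DMSO. She dissolves it completely in 40 mL DMSO over about 90 minutes, then adds acetone until dense solid stops appearing. She filters, rinses with 200 mL acetone and soaks the solid overnight in 400 mL acetone. It is unknown whether dissolution or soaking would suffice alone, so she does both. Next morning she filters, rinses with 100 mL water followed by 200 mL acetone, and air-dries for two days. She stores the product sealed at 4 °C. This route would not suit crosslinked agarose or gel containing enzymes or living tissue.

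**3. What shows that the material is ready?**

The method rests on few measurements, so she checks it by fluorescence recovery after photobleaching. She casts a 1.5% gel from boiling water, covers it with water and focuses a confocal about 100 µm above the glass. After baseline imaging, she bleaches several 10 µm spots, following each for about 500 seconds and one for 1–2 hours.

She computes R(t) = [I(t) − I₀]/[Ipre − I₀], where Ipre is the baseline and I₀ is the first postbleach intensity. Its plateau estimates the mobile fraction and should be zero within noise, whereas a reserved water-washed piece should recover. Recovery or resistance to bleaching in the purified gel calls for another round.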